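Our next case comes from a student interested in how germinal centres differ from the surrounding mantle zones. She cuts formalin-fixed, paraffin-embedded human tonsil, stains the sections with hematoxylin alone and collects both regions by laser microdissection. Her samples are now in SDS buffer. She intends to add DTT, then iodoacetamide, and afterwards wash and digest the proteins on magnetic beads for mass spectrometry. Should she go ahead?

Reducing and alkylating in the lysate is standard, and its weakness appears with H&E tissue, where most of the peptide yield can disappear unless the proteins are washed on beads beforehand. Eosin is thought to be responsible. But look at what she put on her slides: only hematoxylin. Nuclear staining by itself does not bring about that loss, so she has no reason to rearrange anything. She should reduce and alkylate her lysates, bind and wash the proteins, and digest with trypsin, exactly as she intended.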